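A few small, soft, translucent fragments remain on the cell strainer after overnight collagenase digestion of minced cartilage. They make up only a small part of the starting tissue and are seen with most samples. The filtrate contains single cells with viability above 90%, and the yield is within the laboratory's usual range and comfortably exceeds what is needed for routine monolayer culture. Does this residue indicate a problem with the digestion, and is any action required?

No, this is normal and no action is required. Small, soft, translucent fragments are usually remnants of partly digested matrix, often from pieces that were cut slightly thicker. With single cells, viability above 90% and a yield in your usual range, the digestion has done its job.

Rinse the strainer with 5 to 10 mL of medium to collect any loose cells, discard the residue, and wash and plate as usual. Avoid pushing the fragments through the mesh, which mostly adds debris. There is also no reason to increase the collagenase or extend the digestion, since that risks stressing the released cells for extra yield you don't need.

It would only be worth revisiting if you began to see plenty of firm, opaque pieces together with a falling yield. In that case, check that the tissue is minced to about 1 to 2 mm and kept gently agitated, then check the age and activity of the collagenase, particularly after a lot change. If a future biopsy is so small that every cell matters, harvest the released cells first and give only the residue another one to two hours in fresh enzyme.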